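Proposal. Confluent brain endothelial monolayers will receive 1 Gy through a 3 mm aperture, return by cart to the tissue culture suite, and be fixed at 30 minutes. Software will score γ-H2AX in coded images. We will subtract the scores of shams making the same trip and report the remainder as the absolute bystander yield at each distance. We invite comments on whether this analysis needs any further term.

Review. Observer bias, the familiar complaint about such scoring, is dealt with by automated analysis of coded images. However, the subtraction assumes that handling only adds background, whereas it may also remove signal. A response sustained by cells stimulating their neighbours probably weakens when their secretions are mixed away, and an unstimulated control has no such response to weaken.

The cart ride may thus suppress the endothelial relay while the shams look perfectly normal. Your "absolute" yield would probably be too small.

Transport after partial irradiation can reduce damage even millimetres outside the field, and the evidence is too slight to supply a correction. Preferably, hold dishes warm and still until fixation, with no medium change. If the cart stays, add a stationary arm with its own shams and the same fixation time. The missing term is then stationary excess minus transported excess over a predefined band, such as 1.5–3 mm. Without that arm, label the yields as probable underestimates.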